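Can you tell how busy a cell is from its contents? Label new mitochondrial protein in activated T cells, then rest them warm to wash out spare dye. Disposal continues during the rest, so cells with brisk turnover look like poor producers.

Or feed fly cells fluorescent dextran. An actin inhibitor slows both its entry and its exit, and given several minutes, treated cells catch up with controls. You need a one-minute pulse to see the defect. Both times, contents get mistaken for a rate.

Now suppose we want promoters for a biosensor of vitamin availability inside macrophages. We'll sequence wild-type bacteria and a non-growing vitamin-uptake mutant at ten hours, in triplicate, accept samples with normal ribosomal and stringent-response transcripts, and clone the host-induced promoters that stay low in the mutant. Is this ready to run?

Look at the acceptance rule. It certifies activity from contents, and contents carry history. Those transcripts, like the dextran, can match while the underlying rates differ, particularly as sequencing gives only proportions. In at least one species, an uptake mutant passes this rule while generally unresponsive. If ours does, we'll clone promoters that have nothing to do with sensing the vitamin.

So first ask the bacteria to make something new. Give both strains an unrelated, anhydrotetracycline-inducible reporter. Pulse separate macrophage cultures for two hours, at one hour and at ten, alongside vehicle controls and viable counts. The early pulse tests whether the inducer gets in and the reporter works. Start cloning only if the mutant's late responding fraction holds up against a clearly responding wild type.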